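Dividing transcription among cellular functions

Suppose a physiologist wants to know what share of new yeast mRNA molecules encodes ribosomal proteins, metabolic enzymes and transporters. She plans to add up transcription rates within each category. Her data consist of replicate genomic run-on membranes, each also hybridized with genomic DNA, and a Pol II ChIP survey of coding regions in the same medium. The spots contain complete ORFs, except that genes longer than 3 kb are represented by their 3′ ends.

Before adding any rates, measure how much more steeply run-on signal falls with ORF length than ChIP signal does, and remove that excess within each probe design. Summing averages out random noise, but it preserves an error shared by a whole category. Ribosomal protein genes are mostly short, so their share would be inflated at the expense of longer genes.

Genomic DNA normalization does not prevent this, since it corrects for the probes and not for the labeling reaction. Nor is it enough to shift the long genes until the two probe classes meet, because the gradual distortion inside each class survives. ChIP involves no run-on labeling, and its slight decline serves as the estimate of the real trend.

Begin by dividing each membrane's run-on values by its genomic DNA values. Normalize and average the replicates, with no further division by length. Take log2 of run-on and ChIP, preferably measured on identical probes, and express each as z-scores over the genes common to both. Retain the run-on log2 mean m and standard deviation s.

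Next, separate the genes at 3 kb. In each class, fit lowess curves of z against length L, giving R(L) for run-on and C(L) for ChIP. Start with a 20% span and widen it if the curves are ragged. The bias is b = R(L) − C(L), equivalent to a fold error of 2^(b × s). Unless this is negligible, calculate:

rate = 2^[(run-on z − b) × s + m]

Sum these rates by category and divide by the overall total.

Verify that the new length trend follows ChIP without an added boundary jump. The procedure derives from one yeast platform, and its own benefit has not been isolated, so compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after. The shares also assume uniform elongation speed and include antisense transcription if the probes are double-stranded.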